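See a neural circuit change its rhythm under S0859, and you might wrongly announce a role for sodium-bicarbonate transporters. The drug does inhibit them, but within minutes it can also abolish responses at GABA-A receptors, the circuit's main fast brake. Neither solvent controls nor washout will separate the two.

Valinomycin can mislead in the other direction. It should accelerate a charge-moving enzyme by draining the voltage that the enzyme works against. Yet it also hampers a certain nitric oxide reductase directly, so a real effect can seem absent. Each tool has a side road to the very outcome being measured.

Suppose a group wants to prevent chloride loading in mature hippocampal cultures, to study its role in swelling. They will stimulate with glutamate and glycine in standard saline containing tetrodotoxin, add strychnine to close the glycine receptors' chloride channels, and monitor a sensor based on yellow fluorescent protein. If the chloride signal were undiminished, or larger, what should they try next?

This plan also trusts an inhibitor to leave everything else alone, when a linked process could overwhelm its intended action. Unlike S0859 or valinomycin, strychnine needs no second binding site to cause trouble, so a more selective drug would not help. Open glycine receptors limit how far glutamate depolarizes the cell. Closing them permits a much larger voltage swing, which probably pulls chloride through other entrances, and the response can roughly double. Since acid also dims the sensor, the group might blame pH and go on believing that they had prevented loading.

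Their next experiment should ask whether the blocker has increased chloride entry. They should rerun the treatment with about 8 mM chloride outside, replacing the remainder with gluconate. If the excess signal disappears, influx is supported. If it remains, pH or optical interference becomes likelier, and a pH indicator will help decide. Alongside this, they should record membrane potential in current clamp under strychnine alone, the stimulus alone and the combination, looking for a larger depolarization when the receptors are blocked.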